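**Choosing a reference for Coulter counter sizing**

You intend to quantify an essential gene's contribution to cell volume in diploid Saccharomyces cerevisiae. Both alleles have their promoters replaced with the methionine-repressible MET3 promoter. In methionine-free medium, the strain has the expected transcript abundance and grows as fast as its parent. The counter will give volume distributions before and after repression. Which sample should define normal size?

**Possible problem:** Calling the unrepressed sample normal hides any size defect it already has. Candida albicans carrying only a Tet-off copy of ARF2 has more than double the usual volume without repressor, although growth and transcript look normal. This has not been established for other genes, for MET3, or for diploids with both promoters replaced, so test your strain.

**Test:** Let the wild-type parent define normal size. Make an add-back by integrating the gene with its own promoter and terminator into the conditional diploid. Choose a methionine level that reduces the transcript but largely preserves growth, confirming both. Size all three strains with and without methionine, and look at the methionine-free distributions first.

**Action:**

- If conditional and parental volumes closely agree, accept the unrepressed sample as a control for size.
- If they disagree and the add-back stays abnormal, inspect the strain and constructs before blaming the gene.
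- If the add-back restores size, assign the starting defect to the gene as well, and express both unrepressed and repressed volumes relative to the parent in matching medium.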